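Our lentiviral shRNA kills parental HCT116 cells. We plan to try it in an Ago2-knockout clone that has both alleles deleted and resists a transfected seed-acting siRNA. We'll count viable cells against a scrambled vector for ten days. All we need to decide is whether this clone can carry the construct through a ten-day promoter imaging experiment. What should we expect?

Residual Ago2 would be most people's concern, but deleting both alleles disposes of that.

You are removing one pathway member and reading a distant outcome, which a substitute mechanism could maintain. Fly neurons can likewise show normal axonal calcium when they barely spike, probably because slow depolarisations still admit it. Here, other Argonautes might sustain killing: expressed shRNAs can remain toxic in Ago2 knockouts that resist transfected siRNAs. Findings differ among labs, so anyone excluding RNAi must check that an expressed seed-acting control is rescued.

That error requires an inference about mechanism, though, and you are only choosing a host. A clone killed through Ago1 is as unusable as one killed any other way. Either result is possible, and your counts test it directly. Run them as planned, and use the clone if it stays healthy while expressing the construct for ten days.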